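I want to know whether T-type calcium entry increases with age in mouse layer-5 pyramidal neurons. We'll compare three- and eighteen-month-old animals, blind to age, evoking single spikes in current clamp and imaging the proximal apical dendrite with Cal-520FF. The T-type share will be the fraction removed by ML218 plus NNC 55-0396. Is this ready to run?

You are defining a component by what a treatment takes away. If the treatment also reaches something else that feeds the measurement, that loss gets the same label. Zinc researchers meet this with the chelator TPEN, which also strips copper, so a process that needs copper can appear to need zinc.

Your equivalent of copper is the calcium entering through all the other channels that the spike opens. In these dendrites, your drug pair can lower the spike itself, which should recruit fewer of them. Even a calcium drop of about 35% therefore doesn't establish substantial T-type influx. If older dendrites simply have more drug-sensitive spikes, you could report an increase that isn't there.

So add a voltage measurement first, at both ages, since labs disagree and the effect may vary. Load JPW1114 for 30 minutes, repatch without dye, and image the same dendritic location at 20 kHz with identical drug delivery, in 8–10 cells. A steady somatic spike isn't enough. If the local spike shrinks, report both reductions, leave the T-type share open, and try a chemically unrelated blocker. Check any N-type comparison too, because that block can widen the spike and raise calcium by removing BK potassium channel activation. In that case, retest with 1 μM iberiotoxin already present.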